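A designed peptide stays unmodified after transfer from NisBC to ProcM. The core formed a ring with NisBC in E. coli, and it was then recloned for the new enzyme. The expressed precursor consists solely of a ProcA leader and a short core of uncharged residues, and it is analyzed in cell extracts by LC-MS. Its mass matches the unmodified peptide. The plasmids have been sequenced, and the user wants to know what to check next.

The usual response is to test the enzyme on a natural substrate and then adjust the core, which can waste effort if an attached tag is what the enzyme rejects. That concern arises when something highly charged, such as FLAG, is carried over beside the ring, since NisBC may tolerate it where ProcM does not. This precursor has no tag or linker, and its core is uncharged. There is nothing to exchange, so the usual response is right.

Coexpress ProcM with a natural ProcA precursor under the same conditions. Look for a loss of 18 Da for each dehydrated site, and use fragmentation to confirm rings, since their formation leaves the mass unchanged.

If the natural precursor is also unmodified, check that ProcM is present, full length and soluble, and adjust induction until this control works. If the natural precursor is modified, the enzyme is active and the designed core is probably a poor substrate. Vary the residues around the serine or its position in the core, and measure again.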